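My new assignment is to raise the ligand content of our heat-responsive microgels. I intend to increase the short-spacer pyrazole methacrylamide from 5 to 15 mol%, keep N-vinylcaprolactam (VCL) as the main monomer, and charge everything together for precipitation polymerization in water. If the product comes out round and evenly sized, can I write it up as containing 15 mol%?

Appearance won't tell me. These methacrylamides overshoot their feed in batch VCL microgels, at worst giving tidy, heat-insensitive spheres of pure comonomer at 15 mol%.

I need proton NMR of m grams of dialyzed, dried product in CDCl₃ with weighed benzyl benzoate. Comonomer moles, n, equal benzoate moles times the comonomer-to-benzoate ratio of per-proton integrals, using isolated peaks. Neglecting crosslinker, its fraction is n/[n + (m − nM)/139.2], for comonomer molar mass M.

Lowering the feed only reduces any excess. If I find one, I'll use the long-spacer methacrylate BPMA-L, which tracks feed at 5–15 mol%.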